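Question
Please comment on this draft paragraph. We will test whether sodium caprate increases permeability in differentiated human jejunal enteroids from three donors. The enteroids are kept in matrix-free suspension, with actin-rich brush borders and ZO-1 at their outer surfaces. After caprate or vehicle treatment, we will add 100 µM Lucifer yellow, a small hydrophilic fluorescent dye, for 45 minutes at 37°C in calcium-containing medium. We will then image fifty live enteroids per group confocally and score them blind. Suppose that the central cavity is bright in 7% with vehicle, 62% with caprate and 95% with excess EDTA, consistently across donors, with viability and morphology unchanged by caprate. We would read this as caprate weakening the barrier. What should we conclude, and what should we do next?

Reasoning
Brush borders and ZO-1 on the outside indicate that these enteroids are apical-out. Caprate and dye therefore meet the surface that normally faces the gut lumen, and dye in the central cavity has crossed to the basal side. The geometry suits the question, and there is no matrix to hold back either compound.

Could the cavity brighten without a weaker barrier? Lucifer yellow can be taken up by fluid-phase endocytosis at 37°C, but this should mainly produce puncta within cells, and is unlikely to fill a cavity in 45 minutes. Confocal sectioning separates those locations, and the 7% vehicle value shows that baseline uptake, stray bath fluorescence and handling damage together contribute little.

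Caprate is a fatty acid salt that can bind calcium, so it might imitate EDTA by depleting the medium. However, the dye is applied in calcium-containing medium, and any junctional opening left by earlier calcium binding would still be a weakened barrier. Precipitation of caprate by calcium would tend to reduce its effect. Caprate is also a surfactant, but unchanged viability and morphology argue against gross destruction. Subtler membrane perturbation remains possible, and would matter if the draft claimed a purely tight-junction mechanism. It makes no such claim.

The EDTA result shows that nearly all the enteroids have a cavity that can fill and be seen, so dark vehicle cavities reflect exclusion. Blind scoring limits observer bias, and a rise from 7% to 62% with fifty enteroids per group far exceeds sampling noise. Its consistency across three donors supplies the biological replication.

None of these alternatives overturns the proposed reading, which can be held with high confidence. Caprate, at the tested exposure, weakens the barrier of differentiated human jejunal enteroids to a small hydrophilic solute, with the percentages describing how many enteroids became leaky. No further control is needed for that conclusion. The next step is to proceed with the paragraph as designed and, given these results, write up the finding with each donor's values shown.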